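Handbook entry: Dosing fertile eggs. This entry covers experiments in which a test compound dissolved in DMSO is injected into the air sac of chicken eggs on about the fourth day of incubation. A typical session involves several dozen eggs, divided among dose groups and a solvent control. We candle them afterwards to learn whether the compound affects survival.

1. Set out a horizontal rack and molten paraffin first, so nothing delays you.
2. Inject only one egg. Injecting a trayful leaves eggs standing, and even minutes upright reportedly increases deaths, probably because the embryo floats just beneath the solvent.
3. Seal it and lay it sideways within seconds, before writing or touching another. This moves the embryo away from the air sac.
4. Continue incubation horizontally, since any upright rest restores the risk.
5. Pilot solvent-injected against uninjected eggs to check your handling, because this advice rests on experience alone.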